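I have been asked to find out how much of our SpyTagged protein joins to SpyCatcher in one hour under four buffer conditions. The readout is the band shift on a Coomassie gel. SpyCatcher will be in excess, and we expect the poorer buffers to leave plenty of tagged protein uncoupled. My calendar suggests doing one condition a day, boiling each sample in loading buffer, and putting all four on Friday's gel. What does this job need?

Above all, I need to run each sample as soon as it is boiled. SDS and heat may not stop this pair for good, perhaps because some SpyCatcher refolds. Both partners would still be in my tubes, so Monday's buffer could win just by waiting longest. Reboiling would not break the extra bonds.

So I will do all four on one day, timed to end together, with the gel already in the tank. At one hour I add SDS buffer, heat for five minutes at 95 °C, and load. One lane gets the same amount of unreacted tagged protein. My coupled fraction is 1 − U/U0, with U the unshifted band and U0 that reference.

The evidence for drift is thin, but a roughly twofold overestimate seems possible, which could scramble my ranking. If I ever need to store samples, I will first check that fresh and stored halves of an incomplete reaction agree, and that partners boiled separately, mixed and stored give negligible conjugate. Until then, a stored value is only a ceiling.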